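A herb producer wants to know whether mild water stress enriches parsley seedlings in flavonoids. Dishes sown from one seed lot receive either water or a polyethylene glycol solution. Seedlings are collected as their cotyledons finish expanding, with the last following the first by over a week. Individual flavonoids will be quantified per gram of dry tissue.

Each dish yields fast and slow seedlings, whose concentrations E and L can differ more than treatments do, despite matching appearance. Grinding them together gives C = (1 − w)E + wL, where w is the slow fraction of dry mass. Stress can move E, L and w differently, and one measurement cannot determine three unknowns. Therefore, weigh and assay early and late harvests separately. Fit treatment, harvest cohort and their interaction, with dish as a random effect, and judge stress within cohorts. Only limited melon evidence supports this, so confirm it with a parsley pilot.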